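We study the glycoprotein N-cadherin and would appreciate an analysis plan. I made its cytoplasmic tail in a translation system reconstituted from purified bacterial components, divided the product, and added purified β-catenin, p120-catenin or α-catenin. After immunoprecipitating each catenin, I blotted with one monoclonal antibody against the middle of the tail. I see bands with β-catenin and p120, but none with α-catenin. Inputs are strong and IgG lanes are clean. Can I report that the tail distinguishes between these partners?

Bands like these arise when the tail stays attached to a captured catenin through the washes and is then recognized on the membrane. A blank usually means that little was retained. It can also occur when a protein exists in differently modified pools and the antibody misses the pool bound by one partner. That is a concern for heavily glycosylated proteins from tissue, and it calls for antibodies to well-separated epitopes.

Your tail was made with purified bacterial translation components, which supply no glycosylation machinery, and every tube received the same product. The catenins have no differently modified pools to choose between, and the denaturing gel separates them from the tail before detection. Your monoclonal is adequate, so proceed with a standard analysis.

1. Confirm that each catenin was captured, using a bait blot or protein stain. The α-catenin lane is informative only if α-catenin reached the beads.
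2. Check that the reactions contained equal amounts of tail and comparable molar amounts of catenin, and that they were washed identically.
3. Run each reduced eluate beside its control IgG precipitate and a dilution series of input. Use a gel and membrane suited to a small protein, and a secondary that avoids any comigrating IgG chain.
4. Measure unsaturated bands, subtract the IgG background, and convert the remainder to a fraction of input. Correct for molar bait recovery if you compare amounts between partners.
5. Repeat the binding reactions independently. Call association wherever the signal consistently exceeds the control, and report no detectable association where it remains at background despite good capture.

If the pattern holds, you can report that the unmodified tail associates with β-catenin and p120 but not detectably with α-catenin under your conditions. Give the detection limit from the input dilutions. Keep the claim to these defined mixtures, since in cells α-catenin joins the cadherin complex through β-catenin.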